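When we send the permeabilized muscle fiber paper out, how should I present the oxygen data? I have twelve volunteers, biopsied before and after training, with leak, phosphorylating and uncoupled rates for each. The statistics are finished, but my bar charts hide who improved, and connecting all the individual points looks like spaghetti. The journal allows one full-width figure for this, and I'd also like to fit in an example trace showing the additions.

I'd put the example trace in a shallow strip across the top, with three paired dot plots underneath, one each for leak, phosphorylating and uncoupled respiration. Connect each volunteer only from before to after within a state. Twelve short lines per panel are easy to read, and their slopes show who improved.

Give the trace about a third of the height. Plot oxygen flux against time, label the additions, and shade the windows you averaged, using the same state names as in the lower panels. Oxygen concentration can be a faint second line, or you can give its range in the legend. Choose a run near the group median, say so, and mark any reoxygenations.

In the paired plots, use thin gray lines with small open symbols before training and filled symbols afterward. Place the group means just outside the pairs in one strong color, and drop the bars. Above each panel, print the mean change, its 95% confidence interval and the exact P value from your existing analysis. Start the axes at zero and use the same scale for phosphorylating and uncoupled rates. Leak can have its own if it looks squashed, provided you flag that.

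If the lines still tangle, plot each volunteer's change as a dot against a zero line, with the mean and confidence interval alongside, and move the absolute rates to the supplement. If readers need to follow people across states, number the dots, since twelve colors are hard to distinguish. Avoid labeling anyone a nonresponder, because small individual changes can fall within the variation between fiber bundles.

Build the figure at its final width, usually about 180 mm, with 7 to 8 point text, and export it as a vector file. In the legend, give the substrate concentrations, temperature, normalization and number of bundles averaged per biopsy, and make clear that n is twelve volunteers.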